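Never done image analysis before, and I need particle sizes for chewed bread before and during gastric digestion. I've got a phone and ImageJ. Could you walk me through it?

Photograph the pieces spread in water on a dark background, then let ImageJ measure their areas. Practise on spare bread first, because separating pieces without breaking them is the hard part.

- Prepare separate portions for the chewed bolus and for 15, 30, 60 and 120 minutes, ideally in triplicate. Photograph promptly, since bread keeps swelling and digesting.
- Disperse about 0.5 g in shallow, cold water in a dish on black card, teasing pieces apart with a soft brush. If it's cloudy, rinse gently on a 0.25 mm sieve first.
- Fix the phone directly overhead, with diffuse side lighting, no flash, and locked focus and exposure. Include a ruler level with the particles.
- In ImageJ, draw a line along the ruler and use Analyze > Set Scale. Crop to inside the dish, choose Image > Type > 8-bit, then Image > Adjust > Threshold to select the bread.
- Run Analyze > Analyze Particles with a 0.1 mm² minimum, excluding edges and showing outlines. Check the outlines against the photo, and respread touching pieces.

Aim for several hundred particles per sample. Convert each area to a diameter with 2 × √(area/π), sort by size, and report the diameter at half the cumulative area as d50. Also dry and weigh the sieve residue from a matching portion, because photos miss bread that has dissolved.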